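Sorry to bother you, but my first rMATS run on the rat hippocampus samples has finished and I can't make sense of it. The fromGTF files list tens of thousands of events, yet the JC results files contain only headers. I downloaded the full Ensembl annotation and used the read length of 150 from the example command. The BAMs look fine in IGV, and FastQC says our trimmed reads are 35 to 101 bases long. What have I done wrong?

It's almost certainly the read length. By default, rMATS discards any read whose length differs from --readLength, and none of yours is 150 bases long. The fromGTF files still fill up because those events can be built from the annotation alone, whereas the JC files need supporting reads. It's an easy thing to miss, and you shouldn't need to realign.

Rerun with --readLength 101 --variable-read-length. You need both, since 101 alone would throw away every read that trimming shortened. Add --allow-clipping too, because STAR and HISAT2 soft-clip reads by default and rMATS otherwise drops those. Use new, empty directories for --tmp and --od, and run the whole analysis rather than just the post step, as the filtering happens during prep. While editing the command, check that -t (paired or single) and --libType match your libraries, in case those also came from the example. If you're unsure of the strandedness, fr-unstranded is safe for now.

You can confirm the diagnosis first by opening the read_outcomes_by_bam file in the old tmp directory, or the summary printed in the log. You should see zero under USED and a huge count under NOT_EXPECTED_READ_LENGTH, probably with some under CLIPPED.

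If the rerun is still empty, that same summary tells you where to look. A large NOT_PAIRED count suggests single-end data run as paired. If nearly everything falls under EXON_NOT_MATCHED_TO_ANNOTATION or JUNCTION_NOT_MATCHED_TO_ANNOTATION, the GTF probably doesn't match your alignment genome. Compare chromosome names using samtools view -H, since Ensembl uses 1 where UCSC uses chr1, and check the assembly, because Rnor_6.0, mRatBN7.2 and GRCr8 have different coordinates. The fix there is to download the matching GTF.

To save another long wait, try one BAM per group with --statoff first. Once SE.MATS.JC.txt has rows with counts in them, launch the full set with the statistics back on.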